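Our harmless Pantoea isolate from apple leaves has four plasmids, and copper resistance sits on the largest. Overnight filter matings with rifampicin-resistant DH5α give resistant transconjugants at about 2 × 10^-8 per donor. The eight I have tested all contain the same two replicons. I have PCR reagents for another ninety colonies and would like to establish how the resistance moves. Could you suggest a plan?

Split those ninety colonies among three counterselectable recipients, such as DH5α, HB101 and an E. coli B derivative. At your frequency, selection may be catching rearrangements, and the recipient can determine which you recover, even among recA⁻ strains. Ninety more from DH5α could repeat the same partial answer.

Grow four donor cultures and mate each with all three recipients. Type thirty colonies per recipient, spread across matings, for the copper gene and all four replicons. Report recipients separately, adding another if they disagree. Evidence for this effect is mixed between laboratories, so let that comparison decide for your isolate.

Compare plasmid digests with the donor's. A slightly enlarged plasmid that gained the gene suggests transposition, while two replicons on one molecule indicate fusion.

Next, transform each product into one plasmid-free host and mate it into both a common recipient and its original recipient. A large frequency jump suggests that a rare rearrangement preceded efficient conjugation. No transfer suggests a missing helper.

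Finally, test the original copper plasmid alone, with the suspected helper and with a transfer-defective helper, giving detection limits for negatives.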